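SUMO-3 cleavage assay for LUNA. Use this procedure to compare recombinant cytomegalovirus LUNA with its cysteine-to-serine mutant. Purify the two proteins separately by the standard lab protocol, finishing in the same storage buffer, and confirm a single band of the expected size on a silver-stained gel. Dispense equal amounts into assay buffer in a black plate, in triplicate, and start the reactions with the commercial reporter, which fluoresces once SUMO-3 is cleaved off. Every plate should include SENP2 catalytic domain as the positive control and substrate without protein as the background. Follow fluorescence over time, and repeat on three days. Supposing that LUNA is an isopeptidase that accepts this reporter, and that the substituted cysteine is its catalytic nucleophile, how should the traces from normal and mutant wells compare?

Let's start with the chemistry. The cysteine attacks the bond after SUMO-3's terminal glycine, releasing the fluorophore. Serine is a much poorer nucleophile in a site built for cysteine, so we expect activity to fall by orders of magnitude.

Could something in the mutant preparation inhibit the reaction instead? A silver stain would miss small molecules, and stray metals or alkylating protease inhibitors can block cysteine proteases. But we would need one to survive purification and dilution, inhibit almost completely, and occur in only one of two identically prepared samples. Nothing suggests that, and the mutant should be inactive anyway.

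We might also wonder whether the supporting materials distort the signal. Storage buffer can alter rates, plastic can adsorb protein, and illumination can bleach the fluorophore, but both proteins meet the same conditions. Our substrate-only wells reveal reporter drift, while SENP2 shows that the buffer and reporter support cleavage.

So we expect normal LUNA to give fluorescence that rises roughly linearly at first, levelling off if substrate becomes depleted. The mutant should stay at or near the substrate-only trace on all three days. SENP2 should rise clearly, quite possibly faster than LUNA.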